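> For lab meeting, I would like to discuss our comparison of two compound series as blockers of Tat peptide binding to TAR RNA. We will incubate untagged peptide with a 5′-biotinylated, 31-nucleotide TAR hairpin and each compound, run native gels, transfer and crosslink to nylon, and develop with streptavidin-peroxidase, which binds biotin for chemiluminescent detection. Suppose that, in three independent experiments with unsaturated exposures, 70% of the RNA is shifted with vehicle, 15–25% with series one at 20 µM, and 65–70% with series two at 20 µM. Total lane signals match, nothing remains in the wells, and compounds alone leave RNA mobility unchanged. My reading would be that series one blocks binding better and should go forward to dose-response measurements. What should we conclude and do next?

Your reading depends on the shifted fraction on the membrane reflecting how much RNA was bound in the tube, so I would start by asking how series one could lower it without blocking binding.

The compounds might interfere with transfer, crosslinking or streptavidin detection, making the complex selectively harder to see. But reducing a 70% shift to about 20% that way would remove well over half the total lane signal. Your totals match and the exposures are unsaturated, so the signal lost from the complex is reappearing as free RNA. The same observation, together with the empty wells, argues against RNA precipitation or substantial degradation.

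Alternatively, a compound might change how the hairpin runs and confuse the band assignments. Series two could even displace the peptide while producing a shift of its own. Unchanged RNA mobility with compounds alone makes both explanations unlikely. The peptide also has no tag for a compound to act on, and the biotin sits at the end of the stem, away from the bulge where Tat is known to bind.

Could the gel hide activity in series two? A rapidly dissociating blocker might separate from the RNA during loading and allow some rebinding. That is possible, but the free cationic peptide and the RNA move in opposite directions once the field is applied, and nothing here points to it. Series one might also act by binding the peptide instead of TAR. That would matter for a claim about mechanism or specificity, but you are only choosing which series deserves a titration.

None of these alternatives explains the results as well as the straightforward one. The gap is large, it holds across three independent experiments, and series two is barely distinguishable from vehicle. I am confident that series one blocks complex formation better at 20 µM under these conditions. Take it forward to dose-response measurements as you propose.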